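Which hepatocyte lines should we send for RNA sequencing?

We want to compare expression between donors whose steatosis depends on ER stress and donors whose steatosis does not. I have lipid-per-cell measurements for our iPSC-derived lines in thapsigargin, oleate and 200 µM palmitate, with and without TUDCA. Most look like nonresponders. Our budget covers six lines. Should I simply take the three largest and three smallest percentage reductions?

Reclassify the lines before paying for sequencing. At 200 µM palmitate, TUDCA can appear inactive in cells that it would rescue at 0–50 µM. Your percentages also include lipid that forms without thapsigargin, so the ranking may mostly reflect fat handling and noise.

Retest each line at 0, 50, 100 and 200 µM palmitate, with 25 µM oleate throughout. For each concentration, collect lipid per cell from fatty acids alone (F), fatty acids plus 1 µM thapsigargin (S), and the same after 500 µM TUDCA (R). Include TUDCA without thapsigargin too.

Choose a shared low load where S is well above F, and rank lines by (S − R)/(S − F). Leave a line unranked if its denominator is tiny. How well these concentrations carry across donors is unknown, so inspect every curve.

Before labeling any line a nonresponder, verify that TUDCA lowered CHOP and spliced XBP1 at about 4 hours. Then sequence the extremes that reproduce in independent experiments. You may find that the two groups no longer exist.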